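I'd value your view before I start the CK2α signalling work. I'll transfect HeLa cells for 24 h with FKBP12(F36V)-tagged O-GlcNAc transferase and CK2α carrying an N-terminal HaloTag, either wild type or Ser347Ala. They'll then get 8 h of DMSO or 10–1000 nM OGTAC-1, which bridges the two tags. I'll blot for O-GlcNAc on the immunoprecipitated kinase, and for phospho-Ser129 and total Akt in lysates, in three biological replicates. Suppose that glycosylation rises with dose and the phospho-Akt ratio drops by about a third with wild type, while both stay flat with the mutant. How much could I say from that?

A false conclusion would most plausibly arise if the mutant stayed flat for a reason other than lacking the sugar. If it were poorly expressed or inactive, it could not reveal inhibition caused merely by tethering the transferase to the kinase. However, Ser347 lies in the flexible C-terminal tail, outside the catalytic fold, so alanine is unlikely to disable it. Comparable expression and baseline phospho-Akt would largely settle this.

The HaloTag could in principle impair catalysis or CK2β binding, but CK2α generally tolerates N-terminal fusions. An inactive fusion would also struggle to produce a dose-dependent, Ser347-dependent change in a CK2 substrate. Endogenous CK2 and untransfected cells should dilute that change rather than create it.

The result would therefore support the conclusion that induced O-GlcNAcylation of CK2α, requiring Ser347, reduces Akt Ser129 phosphorylation in these cells. The flat mutant argues well against general compound toxicity, direct glycosylation of Akt or tethering alone. The claim applies to overexpressed, tagged proteins, and does not distinguish altered activity, substrate preference or kinase stability. Recruiting catalytically inactive transferase would strengthen it further.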